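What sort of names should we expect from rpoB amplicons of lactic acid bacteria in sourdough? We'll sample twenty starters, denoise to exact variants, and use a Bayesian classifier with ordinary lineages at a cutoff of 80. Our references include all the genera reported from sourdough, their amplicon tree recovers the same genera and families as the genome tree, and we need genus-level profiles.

Gaps in the database are the common fear, but yours covers the expected genera. What catches my eye is the use of a protein-coding gene to name organisms. This can fail when the gene's relatives and the organism's relatives are different sets, probably because votes are shared among unrelated taxa. With nrfA, it can strand many OTUs at Bacteria, which is why each rank is given a gene-clade prefix.

That failure requires the trees to disagree, and yours agree at the ranks you need. Similar sequences already carry the same genus label, so their votes reinforce one another, and prefixes would largely repeat the existing names.

Expect most reads from these bacteria to reach genus. Classify with the ordinary lineages at 80, and sum the variants by genus for each starter.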